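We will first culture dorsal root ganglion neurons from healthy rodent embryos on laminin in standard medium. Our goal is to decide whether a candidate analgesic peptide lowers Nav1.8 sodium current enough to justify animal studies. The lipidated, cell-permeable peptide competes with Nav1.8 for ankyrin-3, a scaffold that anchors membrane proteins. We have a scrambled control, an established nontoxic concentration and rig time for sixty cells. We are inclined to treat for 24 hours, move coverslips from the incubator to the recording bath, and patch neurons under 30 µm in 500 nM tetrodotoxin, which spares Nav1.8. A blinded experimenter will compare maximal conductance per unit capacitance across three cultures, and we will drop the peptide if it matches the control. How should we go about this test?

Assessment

The peptide gets dropped on a null result, so what could hide a real effect? Washout in the recording bath is one possibility. But a lipidated peptide tends to remain in membranes, and channels lost over 24 hours should take time to return. With prompt recording, I doubt that would erase the difference.

Is the current in tetrodotoxin all Nav1.8? With half-block near 10 nM, sensitive channels retain about two percent of their current at 500 nM, which is tolerable. However, embryonic sensory neurons also express Nav1.5, which needs micromolar toxin for strong block, and may carry Nav1.9. If these supplied a third of the conductance, a 45 percent fall in Nav1.8 would appear as 30 percent. They inactivate at more negative voltages than Nav1.8, so a prepulse can largely remove them.

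Does displacing ankyrin-3 necessarily remove channels? Competition is partial, and somatic channels have other binding partners. In a resting neuron with spare scaffold, the remaining anchoring might sustain nearly normal current. Inflammation increases Nav1.8 delivery to the surface, so the same partial block could become limiting when more channels need holding there. Healthy embryonic cells could therefore show little change even if the peptide works in the state an analgesic is meant to treat.

Could I test both states? Assuming cell-to-cell variation of half the mean, thirty cells per group gives a standard error on the difference of about 13 percent, enough to detect a reduction near 36 percent. Four groups would push that above 50 percent. Since an effect on resting anchoring would probably persist after sensitization, the sensitized comparison covers more possibilities.

I would spend all sixty cells on cultures exposed to inflammatory mediators during treatment, comparing peptide with scrambled control blind, and use a prepulse near minus 50 mV to isolate Nav1.8. I am unsure whether the peptide needs sensitization, but fairly confident that a null in resting embryonic neurons would be too weak a reason to abandon it.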